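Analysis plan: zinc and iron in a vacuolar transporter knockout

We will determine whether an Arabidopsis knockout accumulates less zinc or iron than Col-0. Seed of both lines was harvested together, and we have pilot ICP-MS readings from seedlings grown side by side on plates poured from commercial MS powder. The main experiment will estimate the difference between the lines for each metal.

**Medium.** We will prepare standard MS from individual salts. Commercial powder can contain citrate, a chelator absent from the standard formula, at around 50 µM. Citrate can lower seedling iron and create genotype differences in zinc. Sharing plates cannot cancel an effect to which the lines respond differently.

**Treatments.** After checking additives for citrate, we will split each batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM, all at pH 5.7. The pilot powder will run alongside.

**Sampling.** Each line on each medium will supply at least three pools of about 200 seedlings at exactly day 10. A day 13 harvest will check for differences that emerge with age.

**Analysis.** For each metal, we will calculate knockout-to-Col-0 ratios by medium and test the genotype-by-citrate interaction. Stable ratios will suggest that citrate matters little. A citrate-dependent difference will be reported as conditional, with medium source and citrate concentration. Evidence for this effect is limited, so the series will establish whether it applies to our knockout.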